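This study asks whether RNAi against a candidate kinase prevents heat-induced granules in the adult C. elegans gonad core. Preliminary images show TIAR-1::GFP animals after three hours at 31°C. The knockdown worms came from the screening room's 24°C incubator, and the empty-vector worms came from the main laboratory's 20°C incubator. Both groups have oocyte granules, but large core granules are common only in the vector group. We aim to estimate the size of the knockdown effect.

A quick comparison would credit the kinase with a loss that rearing at 24°C can produce by itself. Warm growth almost eliminates large core granules while sparing oocyte granules and heat-shock reporter induction. We will therefore exclude the preliminary images from the estimate.

Only animals kept fed at a recorded 20°C from hatching will be eligible. They will enter a three-hour, 31°C bath 18–20 hours after mid-L4 and be imaged immediately, alongside unheated siblings. CGH-1 staining will replace GFP if the reporter silences.

A blinded scorer will rate core granules as large, small or absent, omitting perinuclear P granules and listing oocytes separately. Size boundaries will come from stressed and unstressed pilot animals reared at 20°C.

The primary estimate will be the knockdown's large-granule proportion minus the vector's, with a confidence interval across replicates. We will require roughly 85% or more positives in heated vector controls and at most about 5% in unheated ones.

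Because evidence on rearing temperature is sparse, a separate vector group grown at 24°C will test whether warmth alone reproduces our preliminary pattern.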